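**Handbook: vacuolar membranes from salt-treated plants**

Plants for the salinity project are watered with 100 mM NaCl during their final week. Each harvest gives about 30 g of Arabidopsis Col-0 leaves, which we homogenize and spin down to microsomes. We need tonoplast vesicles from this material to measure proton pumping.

1. Check the species. In Salicornia bigelovii shoots, most tonoplast would sink through 22% sucrose, so similar untested halophytes need marker mapping on a continuous gradient first. These plants are Arabidopsis, for which the light cut is established, so proceed normally.
2. Layer the microsomes over 22% (w/w) sucrose, which holds back their tonoplast while denser membranes pass through.
3. Spin at 100,000 × g for two hours, at 4°C to preserve activity.
4. Collect the band above the cushion and assay bafilomycin-sensitive ATPase to confirm that the pump survived.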